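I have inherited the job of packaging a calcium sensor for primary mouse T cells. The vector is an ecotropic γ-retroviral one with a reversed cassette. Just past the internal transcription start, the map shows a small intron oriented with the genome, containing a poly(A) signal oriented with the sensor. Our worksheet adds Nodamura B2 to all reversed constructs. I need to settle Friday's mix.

That signal already cuts the antisense transcript short, preventing the double-stranded RNA that B2 is meant to counter. Following the worksheet could actually lose me titer, so I will use just transfer, packaging and envelope plasmids. Evidence for the penalty is limited, and I can check it with three paired preparations, substituting empty plasmid for B2.

If my yield disappoints, I will look for splice sites flanking the packaging signal, which could disrupt removal of the intron. Spliced progeny re-entering our human producers would become a suspect if I switched to VSV-G.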